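An organoid assay is meant to tell you how many mammary cells are progenitors. You put one cell in each well and count visible growths. But some progenitors make clones too small to notice, and you find them only by replating the wells that looked empty.

Now take maize. To trace a mutation that restores pollen, you might require it in all fertile offspring. Some offspring, however, carry new restoring mutations at other genes, so you cross the right candidate off your list. In both cases, a sensible-looking requirement removes something real.

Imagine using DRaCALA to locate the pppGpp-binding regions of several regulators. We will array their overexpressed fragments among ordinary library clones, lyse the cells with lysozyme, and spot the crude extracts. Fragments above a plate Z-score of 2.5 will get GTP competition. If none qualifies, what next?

Again we have a pass mark with no appeal, and that penalizes positives that fall short of the expected look. A binding fragment could be our invisible clone or crossed-off gene, probably overshadowed by GTP-binding proteins in its own well and its neighbors. We might wrongly decide that binding needs the intact regulator.

So revisit every well, changing the chemistry. Run the full array with and without 100 µM unlabeled GTP, since competitor can bring selective binders into view. Whether it will rescue these fragments needs testing. Recalculate Z per plate and condition, advance anything over 2.5 in either, and confirm binding with purified fragments.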